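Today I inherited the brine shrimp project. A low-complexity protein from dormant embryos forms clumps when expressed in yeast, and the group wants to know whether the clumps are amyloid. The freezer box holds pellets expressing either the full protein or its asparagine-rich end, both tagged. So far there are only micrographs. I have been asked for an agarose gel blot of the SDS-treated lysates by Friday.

My first thought is to look for a smear that vanishes on boiling. But that expectation comes from familiar yeast prions, and I know nothing about this protein's stability. Its amyloid might dissolve only partly, or might not enter the gel until boiled. I therefore need both treatments for both constructs, and I will count a smear under either treatment. The fragment could need heat even if the full protein does not.

I'll keep the clearing spin to 1,600 g for 10 minutes to avoid throwing away what I am looking for. The supernatants go into Tris-acetate-EDTA with glycerol, at 1% SDS and 50 mM DTT final. Then I'll divide each between the bench and a boiling bath for about 7 minutes. That makes four lanes, loaded in pairs on 1.8% agarose with 0.1% SDS, plus pairs for a soluble protein and an ordinary yeast prion. I must leave the wells on for blotting.

I'll read the prion control first. Unless it has collapsed, I cannot trust my heating. After that, a smear removed by boiling means conventional amyloid, and one that remains means heat-resistant amyloid. A smear present only after boiling gets the heat-resistant call too, even beside a lane with nothing, monomer or a stuck well. Perhaps heat fragments huge assemblies, though that is unproven and the behavior itself is sparsely documented.

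If I get only monomer twice, I'll write "not detected in this strain at this expression level." The clumps could be liquid, or the protein might need an existing prion to seed it. If nothing runs at all, I'll troubleshoot expression, the spin and the transfer.

Any positive still needs independent support. I'll stain cells with thioflavin T and see whether the clumps last 10 minutes in 10% 1,6-hexanediol with a permeabilizer. I want both results, since gel-like condensates can outlast hexanediol too.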